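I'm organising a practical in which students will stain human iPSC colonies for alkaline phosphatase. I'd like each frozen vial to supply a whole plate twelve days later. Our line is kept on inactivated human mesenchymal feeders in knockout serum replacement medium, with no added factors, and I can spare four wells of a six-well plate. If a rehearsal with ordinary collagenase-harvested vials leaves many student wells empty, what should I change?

You need many separate points of growth from a small supply. Bundling material improves the prospects of each bundle but leaves few to share out, and whether that trade pays depends on the culture. Collagenase packs a great many cells into each clump, which can found one colony at best. Empty wells could persuade you to shrink the class when you have enough cells for it.

On these feeders without added bFGF, the usual advice to preserve clumps doesn't hold. Accutase single cells give more colonies after thawing, even with no ROCK inhibitor, probably because they are so numerous and cryoprotectant reaches them evenly.

Rinse a well with PBS and incubate it in 1 ml of Accutase at 37°C, checking at about nine minutes. Pipette gently, dilute with 4 ml of medium, strain, and spin for five minutes at 200 × g. Freeze it as one vial by your normal DMSO method. Thaw it over as many as twelve wells of fresh feeders, and rehearse once more, since the gain isn't predictable. Don't add bFGF to hurry the colonies along, because here it reduces the number that form.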